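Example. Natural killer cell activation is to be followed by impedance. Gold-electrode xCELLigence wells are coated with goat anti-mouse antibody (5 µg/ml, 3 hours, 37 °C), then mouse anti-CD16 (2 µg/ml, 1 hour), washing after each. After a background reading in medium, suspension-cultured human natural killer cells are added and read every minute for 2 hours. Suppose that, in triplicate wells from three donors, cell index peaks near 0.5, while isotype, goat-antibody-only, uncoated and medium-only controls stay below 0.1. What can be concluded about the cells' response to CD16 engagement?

Impedance rises when cell membranes lie close to the electrodes and obstruct current, so your signal reports how much gold the cells cover and how tightly. Your controls show that settling, the medium, the goat antibody and nonspecific binding to mouse IgG contribute little.

If the interpretation turned out wrong despite those controls, the likeliest culprit would be the capture step. Anti-CD16 both triggers the receptor and tethers the cell, whereas the isotype does neither. Cells simply held against the surface could therefore give an antibody-specific signal without responding at all.

To explain your result, though, tethering would have to supply most of the rise from below 0.1 to 0.5. A round natural killer cell is only about 7 to 10 µm across and touches the surface over a small patch, leaving current free to pass around it. The control cells also settle onto the electrodes and barely register. Tethering should tighten that contact somewhat, but a large increase in covered area generally requires actin-driven flattening. Cross-linked CD16 is a strong trigger for exactly that, and needs no second activating receptor. Passive capture is therefore likely to be a minor part of the signal. You could measure its share by pretreating with a Src-family kinase inhibitor, which should leave binding intact while removing most of the rise.

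You can reasonably conclude that, in all three donors, CD16 engagement produces a specific adhesion and spreading response consistent with activation, and that impedance follows its time course. The value of 0.5 is not a measure of killing, degranulation or cytokine release, so claims about those functions would need their own readouts, such as CD107a or IFN-γ.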